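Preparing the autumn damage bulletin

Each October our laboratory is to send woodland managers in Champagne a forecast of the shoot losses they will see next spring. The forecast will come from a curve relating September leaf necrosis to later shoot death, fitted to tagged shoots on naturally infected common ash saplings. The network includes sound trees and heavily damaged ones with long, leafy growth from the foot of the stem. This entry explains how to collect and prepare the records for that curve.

The leafy growth at the foot of the damaged trees needs attention before any curve is fitted. On naturally infected common ash saplings, shoots with over 20 leaves, most of them collar sprouts, show less leaf necrosis and are much less likely to be dead by the next growing season. The basis is a small comparison in which the groups were not matched. A curve fitted to every record mixes these shoots with ordinary ones and could understate branch losses in the worst stands.

1. Place tags on the terminal shoots of two reachable lower branches of each sapling. This keeps the sampled material comparable between trees.
2. Assess crown dieback annually, and assign tree health from it. A tag on a sprout could improve a tree's shoot scores, but it leaves the crown class unchanged.
3. In September, write down each shoot's total leaves, leaves with lesions and leaf scars. These describe leaf damage and shedding, and the total identifies vigorous shoots.
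4. In the following growing season, classify each shoot as living or dead. Use missing for one girdled below the annual shoot, because its fate was decided by damage lower down.
5. Withhold shoots with more than 20 leaves from the main fit, using 20 as the starting cutoff. This is the key step for the forecast. When rare, these shoots scarcely alter the network average, but they are concentrated on the trees that concern managers most.
6. Note the exclusion in the bulletin, with the withheld shoots' percentage of the records, their necrosis and their mortality. The reason for their advantage is unsettled, and it might lie in the plots and years in which they are tagged. Publishing their outcomes keeps them usable whatever the explanation.
7. Fit a logistic curve of death against leaf necrosis to the remaining shoots, including crown class because ordinary shoots die more often on trees with dieback. Issue the bulletin as predicted losses of ordinary shoots for each crown class.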